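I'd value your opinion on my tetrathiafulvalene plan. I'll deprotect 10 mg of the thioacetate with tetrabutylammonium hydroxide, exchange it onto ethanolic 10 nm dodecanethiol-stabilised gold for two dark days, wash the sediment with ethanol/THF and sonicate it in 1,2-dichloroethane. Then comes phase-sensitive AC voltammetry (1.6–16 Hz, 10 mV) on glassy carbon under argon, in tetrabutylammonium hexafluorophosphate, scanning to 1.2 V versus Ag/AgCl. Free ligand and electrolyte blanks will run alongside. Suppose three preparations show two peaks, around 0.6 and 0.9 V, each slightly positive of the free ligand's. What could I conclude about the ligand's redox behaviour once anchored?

Two peaks about 0.3 V apart fit the successive oxidations of tetrathiafulvalene to its radical cation and dication. The first question is whether they belong to bound ligand. Ten milligrams is probably a large excess over the gold's surface capacity, and basic deprotection can produce disulfide with very similar electrochemistry. Enough would have to survive washing to rival the bound population. Thorough ethanol/THF washing makes that less likely, and two days of thiol exchange should give real attachment. Running the supernatant after spinning the particles out of the final dichloroethane dispersion would check this more directly than either blank.

The second question is whether the potentials are strictly comparable. The free ligand diffuses as a small molecule, whereas the particles move slowly and may deposit on the carbon. Their ligands also sit among alkyl chains, with poorer counterion access and charged neighbours. These differences could shift peaks by tens of millivolts, but would not generate the characteristic pair. Most are real consequences of immobilisation, although they prevent assigning the shift specifically to electronic interaction with gold.

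Finally, the Ag/AgCl junction error in dichloroethane cancels only if it stays constant between solutions. Drift, or unequal uncompensated resistance, could matter for a small shift, though hardly for the overall pattern. A consistent direction across three preparations with parallel standards argues against random drift. An internal decamethylferrocene reference and stable peak positions across 1.6–16 Hz would address systematic error.

The reasonable conclusion is that the anchored ligand remains electroactive and retains its two-step oxidation, at potentials close to those of the free molecule. The slight positive shifts are consistent with somewhat harder oxidation in the monolayer and should be reported as apparent shifts until internally referenced. They do not by themselves establish electronic coupling to gold or show that every bound ligand responds.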